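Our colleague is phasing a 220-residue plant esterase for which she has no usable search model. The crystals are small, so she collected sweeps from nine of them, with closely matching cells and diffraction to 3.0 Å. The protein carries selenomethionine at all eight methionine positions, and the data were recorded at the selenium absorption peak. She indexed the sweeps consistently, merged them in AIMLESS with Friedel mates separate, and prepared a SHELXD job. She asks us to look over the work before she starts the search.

Her procedure is appropriate, and she should run the search.

The merging program deserves suspicion when many crystals are combined for weak native sulfur phasing. Bijvoet differences are then only about 1%, and the errors left by conventional scaling can hide them however many observations are averaged. Such data should all go through phenix.scale_and_merge, with its local scaling and anomalous weighting, before anyone discards crystals or collects more.

Her anomalous scatterer, however, is selenium at its absorption peak. Eight selenium atoms in a protein of this size should give differences of roughly 5% or more, comfortably above the usual scaling residuals. Small crystals and modest resolution do not in themselves call for a different merge.

She should pass the AIMLESS intensities to SHELXC, cut the data where d″/σ falls to about 1.3, and ask SHELXD for eight sites. A separate high-scoring group on the plot of CCall against CCweak would indicate a solution. She can then run density modification in both hands and build into the map that looks like protein.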